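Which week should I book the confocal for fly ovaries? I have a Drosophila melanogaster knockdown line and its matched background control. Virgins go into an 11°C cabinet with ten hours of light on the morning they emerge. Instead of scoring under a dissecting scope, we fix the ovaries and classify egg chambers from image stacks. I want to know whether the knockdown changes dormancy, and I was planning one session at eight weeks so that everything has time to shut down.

Fix samples on several dates, because by eight weeks much of your control may have resumed making yolk. Under these conditions, expect yolk in roughly half of females at one to two weeks, in the fewest near three weeks, and in about half again by six to nine weeks, with no warming. Sharper images cannot tell you where a single sample sits on that curve.

1. Fix both genotypes at weeks 0, 1, 2, 3, 4, 6 and 9. If you can manage only one date, start with week 3.

2. Allow at least four independent vials of about ten females per genotype per date.

3. Call a female positive if any chamber is at stage 8 or later. One chamber is enough, so also log the most advanced stage and any degeneration. Keep the cutoff fixed, since changing it changes the curve.

4. Calculate the positive fraction p and its standard error, sqrt(p(1−p)/n), for n females. With forty, the 95% margin near one half is about 15 points, before vial variation.

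5. Find each genotype's minimum and compare the curves across time. Some backgrounds keep substantial yolk even at their lowest. Late samples show whether the knockdown maintains arrest while its control escapes.

6. Check your image scoring on newly emerged females, which should lack yolk, and on females kept a week at 25°C, which should all have it.

7. Rewarm a spare group at week 3 and look for some mature eggs within a week. Recovery after six weeks of cold can be incomplete.

The early yolk is probably resorbed, but that is an inference, since every date uses different flies. The timing also rests on limited evidence, so let your own control curve settle it.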